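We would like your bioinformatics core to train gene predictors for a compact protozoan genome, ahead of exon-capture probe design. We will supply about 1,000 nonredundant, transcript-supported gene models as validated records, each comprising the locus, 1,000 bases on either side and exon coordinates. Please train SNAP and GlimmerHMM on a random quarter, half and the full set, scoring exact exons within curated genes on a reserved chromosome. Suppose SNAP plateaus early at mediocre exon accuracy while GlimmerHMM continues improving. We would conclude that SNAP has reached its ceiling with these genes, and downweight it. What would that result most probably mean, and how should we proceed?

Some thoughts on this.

An early plateau could mean that SNAP has learned all its model can represent, but a systematic error in the training input would flatten the curve too, since every random subset would carry the same proportion of it. Bad exon coordinates and redundancy seem unlikely with validated, nonredundant models. Scoring within curated genes also largely avoids penalizing correct predictions of unannotated ones.

The flanks worry me more. In a compact protozoan genome, intergenic gaps are often shorter than 1,000 bases, so many records will probably contain pieces of neighboring genes while annotating only the central one. SNAP learns its intergenic model from the sequence outside the annotated gene. It would therefore be taught that real coding sequence is background, weakening the contrast it uses to call exons. The records would still pass validation, because each central gene is correct, and adding more would just estimate the wrong background more precisely.

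Does GlimmerHMM's improvement on the same records clear them? I don't think so. The programs estimate and use their noncoding models differently, so they needn't suffer equally from the same contamination.

My leading explanation would be coding sequence in the flanks holding SNAP back. I'm moderately confident, with the main uncertainty being your actual gene spacing. We should map the records onto the assembly and trim each flank at the nearest neighboring gene, using transcripts, protein matches and long open reading frames, since your curated set will omit many neighbors. Then we would retrain both programs on the same subsets and score the same reserved chromosome. Hold off on downweighting SNAP unless it still lags with clean flanks.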